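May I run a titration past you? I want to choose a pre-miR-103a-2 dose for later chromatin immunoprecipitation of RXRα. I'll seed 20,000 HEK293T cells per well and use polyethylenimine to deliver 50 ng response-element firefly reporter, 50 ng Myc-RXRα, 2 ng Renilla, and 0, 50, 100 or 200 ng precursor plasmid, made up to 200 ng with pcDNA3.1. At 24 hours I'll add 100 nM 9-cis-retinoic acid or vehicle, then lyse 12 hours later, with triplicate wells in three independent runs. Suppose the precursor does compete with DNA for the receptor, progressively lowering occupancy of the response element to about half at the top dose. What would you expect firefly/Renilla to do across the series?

Let me start with the receptor. At 100 nM, 9-cis-retinoic acid should activate RXRα well, so the wells without precursor should give the highest ratio. Less receptor on the element means less firefly transcription, and the precursor has 24 hours to accumulate before induction begins.

Might the precursor disturb luciferase production or the agonist response more generally? Total DNA is constant, and a general change in expression would largely divide out with Renilla. To hide or reverse the trend, it would need to boost firefly or activation selectively by about twofold, and nothing here suggests that. A reporter decline wouldn't prove competition by itself, but you are using it to pick a dose, and your ChIP will measure occupancy directly.

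So I'd expect agonist-treated firefly/Renilla to fall progressively across 0, 50, 100 and 200 ng, reaching roughly half the starting value, though output needn't track occupancy exactly. Vehicle ratios should stay low, with a smaller absolute decline, and 200 ng should give the clearest effect to carry into ChIP.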